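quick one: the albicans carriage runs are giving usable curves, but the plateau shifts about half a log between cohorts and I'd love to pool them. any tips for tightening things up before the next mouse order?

Half a log between cohorts is ordinary for albicans carriage, and you can probably pool what you have. Provided each cohort contained the groups being compared, analyze log CFU/g with cohort as a block, accounting for cage and repeated sampling of each mouse. Check that the treatment effect looks similar across cohorts. If a treatment appeared in only one cohort without its own controls, you'll need a bridging run.

For the next order, I'd tighten things in this sequence:

1. Match the mice, since their microbiota is the likeliest source of drift. Request the same vendor barrier room, sex and age, acclimate for a fixed one to two weeks, and randomize cages on arrival.

2. Keep diet and any antibiotics constant. Reserve one chow lot, replace medicated water on a fixed schedule, and weigh bottles to catch differences in intake.

3. Standardize collection. Take fresh pellets at the same hour and the same interval after cage changes, weigh them, and keep them cold until plating within a couple of hours. Avoid freezing, which costs viability.

4. Fix the counting method. Use the same homogenization, medium and incubation time, with duplicate plates in the range of roughly 30 to 300 colonies.

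5. Prepare the inoculum identically from a fresh streak of the same frozen stock, and back-plate it. I'd spend the least effort here, because the plateau depends more on the gut than on small dose differences.

To see where the effort belongs, plot your existing plateaus by cage. If cages within a cohort differ as much as the cohorts do, use more cages with fewer mice each. If whole cohorts move together, check shipment, chow and processing records. Having two people plate the same homogenate quickly tests the bench contribution.

Some shift will remain, so put every group in every cohort. For figures, show the actual log counts with a different symbol per cohort, adding differences from concurrent controls if the offset obscures the effect.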